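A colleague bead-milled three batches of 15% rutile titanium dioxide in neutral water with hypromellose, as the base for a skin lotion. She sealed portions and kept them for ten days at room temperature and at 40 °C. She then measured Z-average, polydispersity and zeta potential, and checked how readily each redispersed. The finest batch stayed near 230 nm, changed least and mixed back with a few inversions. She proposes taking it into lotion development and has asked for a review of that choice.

Her choice is reasonable. A ranking like this becomes unsafe when the milled solid dissolves appreciably in its vehicle, as many crystalline drugs do. The finest particles then dissolve preferentially and feed micron-sized needles, especially in the warm. Dynamic light scattering can miss those needles while reporting a steady mean, so such suspensions need microscopy before anyone ranks them.

Her solid, however, is rutile in neutral water. At these temperatures it is an inert oxide with negligible solubility, so there is no meaningful supply of dissolved material from which needles could grow. Fine milling does not carry that penalty here. The realistic failures are aggregation and caking, which her measurements address.

She should go ahead as planned. She can confirm that the differences between batches exceed the scatter of replicate readings, then repeat the preferred batch from an independent milling run. Size and redispersion should be checked again in the lotion, because salts and emulsifiers can cause flocculation. Her report should describe ten days of colloidal stability, leaving shelf life to longer storage.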